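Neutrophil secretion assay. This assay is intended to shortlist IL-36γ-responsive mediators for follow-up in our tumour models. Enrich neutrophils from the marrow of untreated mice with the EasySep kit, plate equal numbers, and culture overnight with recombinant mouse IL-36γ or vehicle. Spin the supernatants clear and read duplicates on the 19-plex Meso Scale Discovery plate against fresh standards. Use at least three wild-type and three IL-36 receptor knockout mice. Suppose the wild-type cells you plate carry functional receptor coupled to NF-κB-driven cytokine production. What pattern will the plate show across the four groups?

Let's draw four columns: wild type and knockout, each with vehicle or IL-36γ. Only one combines ligand and receptor, so we ask what could blur that contrast.

Some neutrophils will die overnight, but NF-κB-driven secretion starts within hours, and the products accumulate. We would need very early, extensive death to lose the signal, which is unlikely with fresh marrow cells. Endotoxin in the cytokine could also stimulate secretion, but it would raise the treated knockout column too, so we already have that covered. Residual monocytes could contribute to individual analytes, which matters for assigning their source later but does not undermine a shortlist of IL-36γ-responsive mediators.

We therefore expect a selective rise in the treated wild-type column, with TNF-α and chemokines such as CXCL1, CXCL2 and CCL3 among the likeliest responders, and possibly IL-6. Wild-type vehicle and both knockout columns should remain near baseline, with no appreciable treatment effect in the knockout. We should not expect all 19 analytes to move: lymphocyte products such as IL-2 will probably stay low, and IL-1β release may be modest without a processing signal. We shortlist those that rise over vehicle in wild-type cells but not in knockout cells.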